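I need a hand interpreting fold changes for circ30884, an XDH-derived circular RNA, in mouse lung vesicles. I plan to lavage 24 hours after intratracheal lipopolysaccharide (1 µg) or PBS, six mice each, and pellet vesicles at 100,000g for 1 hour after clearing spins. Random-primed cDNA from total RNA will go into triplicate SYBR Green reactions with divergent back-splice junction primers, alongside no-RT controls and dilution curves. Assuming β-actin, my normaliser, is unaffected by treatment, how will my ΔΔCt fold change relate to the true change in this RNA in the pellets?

The important detail is that your primers are divergent. The circle shares its exon sequence with linear Xdh mRNA, which lipopolysaccharide may well induce, so it is natural to wonder whether host transcript could inflate the signal. On linear cDNA, however, these primers point away from each other and cannot amplify exponentially. They face each other only across the back-splice junction. Linear RNA would have to contribute through mispriming or rare template switching at a level comparable to the circle, which is unlikely with a specific junction assay. Mispriming would also usually show in the routine SYBR melt curve, and your no-RT controls cover genomic DNA.

Random priming suits an RNA without a poly(A) tail. Reverse transcriptase can travel around a circle more than once, but that affects both groups similarly and cancels in the ratio.

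With β-actin stable, as you assume, your fold change should therefore track the true change in circ30884 in the pellets, in both direction and approximate size. Average the triplicates, calculate ΔCt as circle minus β-actin for each mouse, and subtract the mean PBS ΔCt from the mean lipopolysaccharide ΔCt. Fold change is 2^(−ΔΔCt), so a ΔΔCt of −2 means about fourfold more. If the dilution curves show efficiencies outside roughly 90 to 110%, use the measured efficiencies. Run statistics on the six ΔCt values per group, and convert the confidence limits to fold changes.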